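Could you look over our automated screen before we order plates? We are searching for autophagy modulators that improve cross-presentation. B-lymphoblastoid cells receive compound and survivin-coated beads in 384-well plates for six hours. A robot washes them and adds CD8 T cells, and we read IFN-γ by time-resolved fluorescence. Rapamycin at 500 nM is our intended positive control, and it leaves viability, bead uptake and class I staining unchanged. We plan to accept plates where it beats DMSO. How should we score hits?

That acceptance rule could reject sound plates, and bead-only scores would mislabel general suppressors as processing inhibitors. Although rapamycin induces autophagy, washed B cells can subsequently evoke less IFN-γ, even with minimal peptide and with your three checks normal. Expect it to land below DMSO. The evidence is limited, so verify this on pilot plates.

Above all, give DMSO and every compound dose matching peptide wells, titrated to the same subsaturating signal as the beads. Calculate R = compound/DMSO for each antigen and score D = ln R(beads) − ln R(peptide). Suppression cancels if it scales both equally.

Retest candidates by comparing D with zero over about 8(s/d)² + 2 independent experiments, where d is the D you want to detect and s is its pilot standard deviation. That gives 80% power at two-sided α = 0.05.

Check your robot's washing by adding supernatant from washed, treated cells to untreated, peptide-stimulated cocultures. Before claiming processing, confirm with another perturbation, remeasure MHC-I and labelled-bead uptake, and set aside hits that uptake explains.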